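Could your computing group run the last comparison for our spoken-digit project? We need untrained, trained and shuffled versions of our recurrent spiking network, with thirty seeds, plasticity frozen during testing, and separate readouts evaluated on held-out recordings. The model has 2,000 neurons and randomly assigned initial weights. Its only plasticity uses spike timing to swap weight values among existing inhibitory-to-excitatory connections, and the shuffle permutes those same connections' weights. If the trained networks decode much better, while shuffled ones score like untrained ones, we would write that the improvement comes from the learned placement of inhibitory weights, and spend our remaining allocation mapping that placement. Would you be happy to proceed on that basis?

The natural reading is that a benefit created by training and destroyed by shuffling resides in which connection carries which weight. For that to be wrong, training would have to change something else that helps decoding, or the shuffle would have to damage something beyond placement.

In many spiking networks, the obvious alternative would be a change in the overall strength or distribution of inhibition. Here the rule only swaps existing values, so their mean, spread and full distribution are preserved exactly. The wiring and excitatory weights stay fixed, and there are no other plastic quantities to carry the improvement. The shuffle acts on those same connections, so it introduces no unrelated damage. Because the initial assignment was random, shuffled networks should resemble fresh untrained ones, as the proposed outcome has it.

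A subtler possibility is that swaps concentrate inhibition on overactive neurons, improving decoding by evening out firing rates. That could well happen, but it is still a learned placement of inhibitory weights. It would challenge a claim that precise pairings encode particular digits, which is not the claim proposed. Distinguishing such patterns is exactly what the mapping would do.

The evaluation leaves little room for an artefact. Separate readouts prevent the shuffled network from failing merely because it inherited a decoder fitted to different activity. Frozen plasticity excludes adaptation during testing, held-out recordings guard against memorization, and thirty seeds make a large advantage from lucky initialization very unlikely.

Yes, the comparison should go ahead as designed. If the trained networks clearly win and the shuffled ones return to baseline, the improvement can be attributed with high confidence to learned placement in this model, and mapping that placement is a sensible use of the remaining allocation.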